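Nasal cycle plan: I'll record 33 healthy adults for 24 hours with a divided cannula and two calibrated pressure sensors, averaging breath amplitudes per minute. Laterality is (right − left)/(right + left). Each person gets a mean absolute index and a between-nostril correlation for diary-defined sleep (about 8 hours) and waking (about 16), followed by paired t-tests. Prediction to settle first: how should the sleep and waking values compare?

I start with two competing sources of variation. The nasal cycle moves airflow from one side to the other, making the correlation negative, while changes in ventilation move both sides together. Awake, walking and talking can change ventilation by roughly twofold or more, and pressure amplitude magnifies this. Asleep, ventilation varies by perhaps 10 to 20%, while reciprocal swings can be severalfold. Lying down also increases congestion, and lying on one side tends to block the lower nostril. Those differences favour stronger asymmetry and more negative correlation at night.

Could the unequal windows produce this on their own? I have about 480 sleeping minutes and 960 waking minutes. A mean of per-minute absolute indices has no built-in dependence on duration, because opposite sides cannot cancel. Taking the absolute value after averaging would be different. Correlation is more vulnerable, since dominance lasting roughly two to four hours gives only a few episodes per night. That makes individual estimates noisy, but the bias should be small beside a likely difference of several tenths. A night without a switch would tend to weaken the negative correlation, working against my prediction. Splitting waking into two eight-hour blocks would check any contribution from slow daytime drift.

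I also consider the limits of the signal. Quiet sleep breathing should remain well above sensor noise on the open side. A nearly closed nostril pushes the index towards its ceiling of one, compressing the difference without reversing it. Sustained mouth breathing could spoil some minutes, but is unlikely to dominate in healthy adults.

I predict a higher mean absolute laterality index during sleep and a more negative between-nostril correlation, with waking correlations weakly negative, near zero or even positive. With 33 people, paired differences of about half their standard deviation are detectable with roughly 80% power, so I expect both tests to show this.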